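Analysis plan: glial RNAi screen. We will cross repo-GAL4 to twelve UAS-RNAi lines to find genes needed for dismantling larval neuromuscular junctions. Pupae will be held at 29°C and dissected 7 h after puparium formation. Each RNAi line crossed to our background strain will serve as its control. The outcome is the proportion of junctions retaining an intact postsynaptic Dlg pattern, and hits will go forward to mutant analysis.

Comparing each knockdown with its UAS-only control is the natural first analysis, but it could make every gene a hit. Without any effector, repo-GAL4 can arrest half or more of these junctions. We will therefore include repo-GAL4 × background strain in the first batch, treated identically. For each gene, we will subtract the higher control proportion from the knockdown proportion and obtain confidence intervals by resampling whole animals. Evidence for this baseline is limited, so we will use our own measurement. If it is high, we will backcross or replace the driver before continuing.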